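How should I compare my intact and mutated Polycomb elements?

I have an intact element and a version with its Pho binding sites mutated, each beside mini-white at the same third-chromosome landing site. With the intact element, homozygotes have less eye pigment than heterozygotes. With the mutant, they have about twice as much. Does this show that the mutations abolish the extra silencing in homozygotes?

The usual approach treats paler homozygotes as silenced and doubled pigment as unsilenced, which can mistake partial loss for complete loss. An insert-free reporter may darken much more than twofold when homozygous. Your intact element shows qualitative pairing-sensitive silencing, but your mutant could retain some too.

Add the otherwise identical insert-free reporter at your site. Its increase varies with location and is not well enough documented to guess. Assay both zygosities of all three lines, with age and sex matched and 30 to 50 heads per extract. For each element, compute:

Score = (element heterozygote / element homozygote) / (insert-free heterozygote / insert-free homozygote).

Complete loss predicts a score near 1. If the insert-free line rose sevenfold, your mutant would score 3.5 and would still be silencing.

Include the uncertainty of all four readings, especially any near background. Show the pigment values and the control/element ratio for each zygosity, since a mutation can shift the score through heterozygotes too. Finally, compare the variants at two or more sites where the intact element scores strongly, each with its own control, and trust effects that recur.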